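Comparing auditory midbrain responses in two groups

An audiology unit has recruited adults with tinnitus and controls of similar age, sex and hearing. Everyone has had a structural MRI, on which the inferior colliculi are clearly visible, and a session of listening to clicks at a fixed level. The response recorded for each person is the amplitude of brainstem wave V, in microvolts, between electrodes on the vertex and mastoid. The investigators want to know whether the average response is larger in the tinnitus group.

Begin by asking how each person's number was obtained. When a collicular response comes from fMRI, someone must outline a tiny nucleus and choose voxels within it. Limited evidence suggests that the outline can shift patients' values more than controls' values, so an increase seen with manual tracing may disappear with a shared template. Such data call for varying the outline and the voxel selection separately.

Here the amplitude comes from scalp electrodes. No anatomical boundary or voxel enters the measurement, and redrawing the colliculi on the MRI could not alter a single value. The ordinary comparison is therefore appropriate.

Measure wave V from its peak to the following trough, using the same filters and artifact criteria for everyone. Report both group means and their difference with a 95% confidence interval. Welch's method will serve, with a standard error of √(s₁²/n₁ + s₂²/n₂), where s is a group's standard deviation and n is its size. Use linear regression instead if adjustment for age, sex and hearing was planned.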